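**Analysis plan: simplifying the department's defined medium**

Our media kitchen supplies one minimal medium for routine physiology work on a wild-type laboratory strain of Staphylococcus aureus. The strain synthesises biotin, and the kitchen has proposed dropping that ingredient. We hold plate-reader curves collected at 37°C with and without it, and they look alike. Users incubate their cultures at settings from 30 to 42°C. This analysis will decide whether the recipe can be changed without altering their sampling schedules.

**Rationale.** The existing curves support a decision at 37°C only. A bacterium that makes biotin can still benefit from receiving it away from its optimum. At 30°C, omission might lengthen doubling times by about half, moving harvests by hours. The evidence comes from one strain and medium, and other laboratories' findings are mixed, so we will measure the effect locally.

**Data collection**

1. We will compare no biotin with 4 nM biotin at 30, 37 and 42°C, in three independent experiments. The 30°C comparison has priority because it is the most likely to change the decision.
2. Base medium will be treated with streptavidin, since a few nanomolar of background biotin could erase the contrast. A synthesis mutant, if available, must grow only when supplemented.
3. Overnight cultures will be washed once and diluted to OD600 0.0001. We will shake 500 µL per well in 48-well plates with blanks, reading every 15 minutes.
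4. Each run will cover the slower culture, using time = lag + doubling time × log2(target OD/starting OD). We will reserve about 40 hours at 30°C.

**Analysis**

5. We will fit ln(blank-corrected OD) against time over each curve's exponential phase and calculate doubling time as ln2/slope.
6. For each temperature, we will report the ratio of unsupplemented to supplemented doubling time with a confidence interval, treating experiments as the replicates. Temperatures will not be pooled, because averaging could conceal an effect confined to one.
7. We will convert these values into harvest times with the formula in step 4, using each condition's own lag.

**Decision.** Biotin will be dropped only if the intervals exclude a slowdown greater than our chosen tolerance of 10% at every tested temperature. Otherwise it stays. Equal growth at 37°C alone would justify only a biotin-free version labelled for that temperature.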